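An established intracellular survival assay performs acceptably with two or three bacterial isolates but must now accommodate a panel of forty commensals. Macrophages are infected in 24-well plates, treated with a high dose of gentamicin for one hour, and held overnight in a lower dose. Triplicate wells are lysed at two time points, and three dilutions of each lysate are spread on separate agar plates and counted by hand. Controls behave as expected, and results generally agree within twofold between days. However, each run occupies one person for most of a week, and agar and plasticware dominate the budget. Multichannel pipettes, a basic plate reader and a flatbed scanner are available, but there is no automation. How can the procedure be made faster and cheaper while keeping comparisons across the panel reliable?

Move the infections to 96-well plates and replace spread plates with spot plating. This keeps CFU as the readout while cutting agar use roughly tenfold.

For reliable comparisons, drop the overnight gentamicin if you can. Macrophages take it up by pinocytosis, so even a low dose can make sensitive isolates look, reproducibly, like poor survivors. After the kill, wash three times and add antibiotic-free medium. Spot supernatants to check that their counts stay small relative to the lysates. If fast growers take over, change the medium periodically or shorten the incubation for the whole panel. Failing that, use the lowest effective dose alongside drug-free wells, since the size of the bias is hard to predict. Distrust differences that appear only with the drug and follow gentamicin sensitivity.

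Seed about 30,000 to 50,000 macrophages per well, keep the existing MOI and uptake time, and fill the outer wells with buffer. The inner sixty wells hold seventeen isolates in triplicate, plus a surviving reference strain, a readily killed control and uninfected wells. Three plates per time point therefore cover the panel. Grow inocula in deep-well blocks where the isolates allow it, adjust them using the plate reader, and spot each one, because CFU per OD unit varies between species.

Wash gently with a multichannel, lyse in 100 µl of 0.1% Triton X-100, and make tenfold dilutions by transferring 20 µl into 180 µl. Spot 5 to 10 µl of four dilutions onto well-dried square plates. Scan while colonies are still small, and count spots containing roughly 5 to 50 in Fiji. For spreading or mucoid isolates, tilt the plate so that the drops run into tracks, which also allows more colonies to be counted.

Before screening, check that every isolate is killed by the gentamicin step and tolerates the detergent. Commensals vary widely, and resistance will look like intracellular survival. Anaerobes are intrinsically resistant, and enterococci and many lactobacilli are poorly killed, so these may need another validated antibiotic.

Run the panel on three separate days with positions reshuffled. Report uptake separately from survival, expressing survival as the log ratio of late to early counts and comparing it with the reference on the same plate. If capacity is tight, drop to duplicate wells before sacrificing independent days. First compare the old and new formats on about six diverse isolates under the same antibiotic schedule, looking for agreement within the existing twofold range.

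Timing lysate regrowth in the plate reader is cheaper still, but needs incubated kinetic readings and a calibration curve for each isolate. It only pays off if the same panel will be screened repeatedly.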